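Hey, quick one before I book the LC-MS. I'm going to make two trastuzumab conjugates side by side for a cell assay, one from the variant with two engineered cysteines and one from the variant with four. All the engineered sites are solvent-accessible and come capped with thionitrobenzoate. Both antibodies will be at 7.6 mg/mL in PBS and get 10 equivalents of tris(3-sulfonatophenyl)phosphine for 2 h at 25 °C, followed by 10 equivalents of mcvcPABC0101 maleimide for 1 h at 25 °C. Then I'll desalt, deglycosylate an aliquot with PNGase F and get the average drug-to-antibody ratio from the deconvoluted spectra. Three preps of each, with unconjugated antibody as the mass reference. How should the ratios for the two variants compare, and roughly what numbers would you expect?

I start from the site count, taking two and four as the numbers per whole antibody. At 7.6 mg/mL the antibody is about 50 µM, so phosphine and maleimide are each about 500 µM. Removing a cap consumes one phosphine, and labelling takes one maleimide, so even the four-cysteine variant has a 2.5-fold excess of each.

Could the phosphine also open interchain disulfides and push the ratios up? Thionitrobenzoate is an excellent leaving group, which makes those mixed disulfides much easier to reduce than native ones. This bulky, weakly reducing triarylphosphine should strongly favour the exposed caps. Adding a whole drug to the average would require opening an interchain bond in about half the molecules, and I would expect only a small minority under these conditions.

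The other thing I wonder about is the lack of cleanup before conjugation. Roughly six to eight equivalents of phosphine remain, along with two to four of released thionitrobenzoate, and both can consume maleimide. To leave the four-site antibody short, they would have to take more than six of the ten equivalents before its cysteines reacted. But accessible cysteines should react within seconds to minutes at this concentration, while the sulfonated arylphosphine and the stabilised aromatic thiolate are much poorer nucleophiles. I would expect that competition to cost mostly spare reagent, with perhaps slight underloading of the four-site variant.

So I expect the four-cysteine conjugate to carry about twice as much drug, with average ratios near 2 and 4, or roughly 1.8 to 2.0 and 3.6 to 4.0. The main species should show two and four additions of about 1.34 kDa each. When assigning them against the capped reference, I would allow for the loss of about 197 Da per cap. I'd go ahead and book the LC-MS.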